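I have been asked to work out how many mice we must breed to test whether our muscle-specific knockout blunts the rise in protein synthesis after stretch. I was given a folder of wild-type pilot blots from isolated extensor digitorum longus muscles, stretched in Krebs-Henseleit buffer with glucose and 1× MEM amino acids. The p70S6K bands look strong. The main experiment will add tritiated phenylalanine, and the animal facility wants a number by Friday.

I need the size and variance of the synthesis response, and these blots give me neither. They don't even tell me there will be a response. In this buffer, stretch can activate mTOR signaling with no detectable gain in synthesis, despite the supplements. Both genotypes could come out flat, and we would have bred a colony for nothing.

So I will first pilot wild-type muscles in high-glucose DMEM (25 mM), which supports both responses. After 30 minutes of preincubation, they get 90 minutes of intermittent 15% stretch while controls stay at optimal length, with fresh medium every half hour. For the last 30 minutes, I will label with 10 µCi/mL ³H-phenylalanine at 2.7 mM total phenylalanine. Synthesis is cpm per mg protein divided by the product of medium cpm per nmol and labeling hours. The blots need repeating in DMEM too.

The evidence on media comes from one laboratory, so I want to see incorporation rise on our rig. On Friday I will request pilot animals, and the breeding number will follow from their data.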